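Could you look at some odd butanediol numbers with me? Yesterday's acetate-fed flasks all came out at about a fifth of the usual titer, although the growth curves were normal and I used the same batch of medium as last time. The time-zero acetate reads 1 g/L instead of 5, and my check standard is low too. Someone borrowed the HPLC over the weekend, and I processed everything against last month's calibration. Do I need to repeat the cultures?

Probably not, because this looks like the HPLC. Time-zero acetate and butanediol are both down fivefold, the check standard is low too, and cultures given only 1 g/L acetate wouldn't have grown normally.

My best bet is a changed injection volume, such as 4 µL instead of 20, or a swapped loop. Compare yesterday's run log with last month's, then check the detector range or attenuation and any dilution factor in the sequence. If those match, purge the autosampler and look for air in the syringe, a partly blocked needle or a leaking injection valve.

Inject a fresh standard three times. Consistent areas at a fifth of last month's point to a setting or the loop, while scattered areas suggest an injector fault. Normal raw areas with low reported concentrations mean the problem is in processing.

Once it's fixed, run a fresh calibration and reinject the samples with some uninoculated medium, keeping the supernatants frozen until then. If none are left, scaling by the check standard gives a provisional estimate, provided it's also down fivefold. I'd only repeat the cultures if you need firm numbers and have no samples, or if acetate returns to 5 g/L and butanediol stays low.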